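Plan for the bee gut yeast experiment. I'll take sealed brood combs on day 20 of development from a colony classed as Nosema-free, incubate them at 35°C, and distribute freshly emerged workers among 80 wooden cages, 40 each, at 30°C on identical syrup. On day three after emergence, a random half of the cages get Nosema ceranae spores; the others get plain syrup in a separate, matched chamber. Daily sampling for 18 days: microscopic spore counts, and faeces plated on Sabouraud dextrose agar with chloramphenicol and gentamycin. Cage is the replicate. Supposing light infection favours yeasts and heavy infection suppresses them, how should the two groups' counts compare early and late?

Your controls could pick up a few Nosema spores while chewing out of their cells, even from a colony classed as free. To erase the contrast, though, that would have to establish infection across many control cages. With a negative source colony and separate chambers, this is unlikely, and your daily spore counts would reveal it.

Faecal plating assumes an animal that already carries yeasts and passes faeces regularly. Your workers emerge with nearly sterile guts and miss feeding by older nestmates, so their starting yeast load will probably be low. However, they contact cappings, comb and one another, which gives yeasts a route in, and randomisation spreads that exposure across both groups. Low counts would mainly limit how clearly you can see suppression. Caged bees also tend to retain faeces, so collect rectal contents the same way in both groups. Antibiotic Sabouraud agar is suitable for comparing culturable yeasts, and Nosema cannot grow on it.

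On your supposition, you should see a crossover. Counts should start alike, then rise above the controls in inoculated cages while infection is light, roughly during the first week. As spore loads become heavy, roughly from the second week onward, yeast counts should fall back and then below the controls, provided control counts are above the plating limit. Controls should remain essentially spore-free, although their yeasts may change with age. Test the treatment-by-time pattern against measured spore load, because averaging across all 18 days could cancel the two effects.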